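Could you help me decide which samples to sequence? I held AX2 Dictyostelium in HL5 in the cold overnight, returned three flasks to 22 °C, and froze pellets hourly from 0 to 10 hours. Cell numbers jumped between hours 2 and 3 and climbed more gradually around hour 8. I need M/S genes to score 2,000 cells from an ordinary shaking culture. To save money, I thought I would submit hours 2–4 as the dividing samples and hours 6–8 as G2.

Sequence the whole series if you can, and make your main comparison 5–7 hours as M/S against 3 hours as G2. Your proposed labels could produce a backward signature. By hour 3, ribosomal and other growth genes are peaking, whereas normal M/S transcripts tend to peak ahead of the second division and drop by hour 8. Moving earlier will not help, because the first division poorly reproduces the unperturbed program. Keep hours 0–2 out of the contrast.

These timings have limited support, so confirm them in your flasks. Sort the time-varying genes by peak hour. Separately, cluster your single cells and identify the cytokinesis and translation clusters. Test their markers for hypergeometric overlap with each hour's genes, against a background of genes measured in both datasets, and shift the windows if needed.

Then retain genes that peak in the M/S window and are significantly above the reference. Their average should climb before the second division and fall afterward. High scorers will probably include late-G2 cells, so check with a PCNA reporter if possible.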